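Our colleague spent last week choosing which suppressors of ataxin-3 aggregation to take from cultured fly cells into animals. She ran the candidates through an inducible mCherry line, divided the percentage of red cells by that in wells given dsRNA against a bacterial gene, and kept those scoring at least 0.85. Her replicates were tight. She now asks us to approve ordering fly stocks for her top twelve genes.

The order should wait for one small plate, repeated on separate days. Her ranking assumes that the bacterial dsRNA leaves mCherry alone, yet even one short match to a fly transcript might reduce expression. Tight replicates would look the same either way. If that control retained 80% of normal signal, her cutoff would pass candidates at 0.85 × 0.80, or 68%. Months of crosses could then go to genes that simply reduce the supply of ataxin-3.

She should induce untreated cells, her control and an unrelated control side by side, and calculate ratios to untreated cells with confidence intervals. She needs per-cell intensity too, because a fainter cell may still be counted as red.

Agreement well inside her 15% margin would clear the baseline. Equal drops in both controls would suggest a general dsRNA response and justify a dose-matched baseline. If only hers drops, she should provisionally multiply her scores by its ratio, then retest expression and aggregation against the clean control before ordering. How often controls fail this way is unknown, and hers may prove sound.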